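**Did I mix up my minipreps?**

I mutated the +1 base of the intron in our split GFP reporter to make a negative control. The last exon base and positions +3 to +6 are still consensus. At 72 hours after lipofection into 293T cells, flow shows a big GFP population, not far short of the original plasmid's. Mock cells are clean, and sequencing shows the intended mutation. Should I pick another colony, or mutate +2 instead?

Your prep is probably fine, and moving the mutation to +2 is unlikely to help. Mutate +1 and +2 together.

When both flanks are consensus, this kind of reporter tolerates a substitution at either position, even one that produces a donor hardly ever seen in genomes. The likely reason is that U1 still grips the surrounding bases, and each cell holds so much plasmid that imperfect splicing gets it past your gate. You need two hits to go dark. One donor change plus an altered flank also works, but the double donor mutant is the simplest control and leaves the coding region alone.

Run the new construct next to the original and your current mutant, with a second color marking transfection. Apply one set of gates and look for background GFP among marked cells. Compare intensities as well, because similar percentages can conceal dimmer cells.

Don't conclude that your mutant splices normally or at the same junction without examining RNA. This behavior is documented for one overexpressed intron and cannot be carried over untested to patient variants.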